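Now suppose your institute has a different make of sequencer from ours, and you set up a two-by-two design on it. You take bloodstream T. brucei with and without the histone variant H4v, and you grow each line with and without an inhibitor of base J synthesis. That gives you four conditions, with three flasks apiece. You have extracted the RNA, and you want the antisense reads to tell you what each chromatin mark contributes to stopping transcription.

Whatever machine you use, split each RNA and make two stranded libraries, one poly(A)-selected and one rRNA-depleted. With depletion alone, you would see antisense climb across whole units without H4v, and you might decide that J does nothing. But depletion carries ten to a hundred times more background antisense, which probably drowns the local peaks caused by J loss. More reads won't make them taller. Selection reveals those peaks, yet barely shows the H4v effect. So compare each condition with untreated wild type, per million mapped reads, within each preparation.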